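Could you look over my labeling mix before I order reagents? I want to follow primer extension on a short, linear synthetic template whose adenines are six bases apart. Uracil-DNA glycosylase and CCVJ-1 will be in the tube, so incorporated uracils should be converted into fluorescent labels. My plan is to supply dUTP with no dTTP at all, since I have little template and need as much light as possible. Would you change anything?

Keep the full dUTP substitution. Cutting it below 2% pays off in long, one-pot rolling circle amplification of M13mp18, where the mixes that start brightest are eventually overtaken. You are extending a primer along a short template with well-separated adenines, and in that setting reducing the fraction reduces the signal.

Alongside your sample, run an otherwise identical tube with dTTP in place of dUTP, and read both at your planned time. A clear rise over that blank tells you the labeling works. Order the reagents and proceed as you intended.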